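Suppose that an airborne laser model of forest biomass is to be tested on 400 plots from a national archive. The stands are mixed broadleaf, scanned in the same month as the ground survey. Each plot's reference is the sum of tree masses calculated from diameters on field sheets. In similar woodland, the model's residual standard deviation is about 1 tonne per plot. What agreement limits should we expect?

Growth between survey and flight is the obvious concern, but measurement in the same month makes it negligible. More consequential is that each reference accumulates many written records. A single wild record carries through to its total, while an independent prediction stays ordinary. If k of n totals are too high by E, the residual standard deviation grows from s to about sqrt(s² + kE²/n).

With sound records, then, expect limits about 2 tonnes either side of the bias. But let one lost decimal point turn a slender tree into a giant, adding 60 tonnes. The standard deviation becomes sqrt(1 + 3,600/400), or 3.2 tonnes, and the limits exceed ±6. The model would seem to transfer badly.

Whether this archive holds such entries is unknown, and its official status does not settle the matter. Before viewing predictions, list extreme plot totals, compare each diameter with the range for its species, and confirm that trees sum to plots. Check flagged trees against photographs or earlier surveys. Amend only what that evidence supports, retain real giants, exclude irreparable plots, and recalculate the totals. If errors emerge, report mean absolute error and agreement limits against both the archived and the amended values, stating how many plots were changed or dropped.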